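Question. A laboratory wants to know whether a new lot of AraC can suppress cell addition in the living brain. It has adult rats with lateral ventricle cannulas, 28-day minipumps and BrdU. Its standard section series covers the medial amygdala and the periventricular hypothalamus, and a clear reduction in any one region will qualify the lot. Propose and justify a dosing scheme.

Model answer. One counting site lies far from the cannula's outlet, and compounds that are cleared while spreading can fall short of remote tissue. Probably for this reason, ventricular BrdU and AraC seem to miss the rat medial amygdala. A study of that nucleus would need systemic BrdU and separate proof of suppression.

The amygdala may well be blank here too. However, any one region suffices, and an active lot will reveal itself in the periventricular hypothalamus regardless.

Ordinary co-infusion is therefore suitable. Give controls 4.5 µg/µL BrdU in artificial cerebrospinal fluid, and give test rats the same with 33 µg/µL AraC, at 0.11 µL/h for 28 days. Accept the lot if periventricular counts fall clearly below those of controls.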